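Read hastily, a broth experiment says that nitric oxide hardly protects enteric bacteria against β-lactams. In minimal medium it protects well. Killing requires an energised membrane, which richly fed cells probably maintain even when nitric oxide stalls respiration.

Depleting the export protein SEC23A similarly looks almost harmless in cells with little cargo to ship, probably because its relative SEC23B suffices. Under heavy traffic, transport slows. Both effects fade when the system has slack.

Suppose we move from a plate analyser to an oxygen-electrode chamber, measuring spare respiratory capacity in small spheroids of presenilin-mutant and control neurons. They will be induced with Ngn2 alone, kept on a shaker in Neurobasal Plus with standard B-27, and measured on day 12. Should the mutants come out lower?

These cultures have slack too, so an impairment may cost them nothing. Like broth nutrients or a light cargo load, supplied antioxidants probably spare the vulnerable machinery. The mutants may appear normal, and the new instrument take the blame.

In plated neurons, antioxidant-rich medium can hide the presenilin deficit. Experience differs among labs, and spheroids need their own check.

1. From day 5, use 2% B-27 minus antioxidants as the primary condition for both genotypes, feeding every three days.
2. Keep matched spheroids in complete B-27.
3. Measure on days 12 and 20. Plated cells can need the full 20 days with Ngn2 alone, versus 12 with miR-9/9* and miR-124.
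4. Confirm similar viability, then compare maximal divided by basal respiration in each medium.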